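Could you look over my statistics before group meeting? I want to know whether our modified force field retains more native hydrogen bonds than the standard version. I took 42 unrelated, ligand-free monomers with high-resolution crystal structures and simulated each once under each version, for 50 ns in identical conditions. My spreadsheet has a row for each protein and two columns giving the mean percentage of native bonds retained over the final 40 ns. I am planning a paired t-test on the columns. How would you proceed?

I would use your paired t-test. Simple tests go wrong in force-field comparisons when the observations are repeated runs of one protein, or when replicates are counted as though they were separate proteins. The error bar then leaves out how much the effect varies among proteins, which can be more than the effect itself.

Each of your rows is a different, unrelated protein. Pairing removes its baseline, and the spread of the differences contains both protein-to-protein variation and simulation noise. A mixed-effects model with protein as a random effect would give essentially the same answer for this table.

1. Confirm that both columns use the same native bond list for each protein and the same geometric criteria.
2. Calculate d = modified − standard for every row.
3. Plot the 42 differences and look for strong skew or extreme values. View the trajectories behind any extremes, but keep them unless you find a setup error.
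4. Calculate the standard error as SE = s/√42, where s is the standard deviation of the differences. Test t = mean(d)/SE, two-sided, with 41 degrees of freedom.
5. Report mean(d) in percentage points, with the 95% interval mean(d) ± 2.02 × SE.
6. Redo the calculation without each protein in turn, and say whether the conclusion depends on any one of them, such as a small domain that partly unfolds.

Present the outcome as the average change in hydrogen-bond retention for folded proteins on this timescale. With single runs, you cannot tell whether an individual protein's difference is real or chance, but the test of the average remains valid. A later claim that the modification is better overall would need other measures too, because a gain here can accompany a loss elsewhere. For the question you are taking to group meeting, go ahead as planned.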